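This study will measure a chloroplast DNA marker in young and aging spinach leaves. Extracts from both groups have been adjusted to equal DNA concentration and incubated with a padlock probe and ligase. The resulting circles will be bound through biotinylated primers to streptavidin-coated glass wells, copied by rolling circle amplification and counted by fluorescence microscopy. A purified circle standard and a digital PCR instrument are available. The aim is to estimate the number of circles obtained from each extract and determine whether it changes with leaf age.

**Required reaction condition.** Counts will be taken from wells amplified with 15% PEG 4000, under which a captured circle yields approximately one intense, round spot. Unsupplemented buffer leaves diffuse products with several bright points on this surface, causing both missed and duplicate detections. Compaction oligonucleotides will be omitted because they give far lower counts alone and do not improve on PEG.

**Surface qualification.** The 15% figure has support from a single slide type. A pilot at 0, 10, 15 and 20% will confirm or revise it according to count, brightness and roundness before leaf samples are run.

**Sample processing.** Circles will bind for two hours at 37 °C in capture buffer (5 mM Tris at pH 7.5, 1 M NaCl, 0.5 mM EDTA, 0.05% Tween-20), without drying. Unbound material will be retained and wells washed twice. Each reaction will comprise 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water. Sealed wells will spend two hours in a humid chamber at 37 °C. Two washes will precede a ten-minute stain at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate. Following a final wash, three or more fields will be recorded at 20×.

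**Calculation and acceptance.** Two quantities will be computed:

Total spots = mean spots per field × well area ÷ field area.

Detection efficiency = total spots ÷ (input circles − unbound circles).

Digital PCR spanning the ligation junction will supply both circle numbers. Efficiency and the log-log slope of the diluted standard should each be near one. The expected working range is roughly 1 fM to 10 pM, and samples with merging spots will be rerun diluted.

**Reporting.** Age groups will be compared with plants as replicates. Absolute marker numbers will require separate calibration of ligation and of capture, which loses about half the circles.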